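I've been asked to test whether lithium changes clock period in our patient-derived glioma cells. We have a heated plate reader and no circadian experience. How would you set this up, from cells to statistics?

I'd introduce a lentiviral BMAL1-luciferase reporter, select a stable pool at low passage, and record a lithium dose response for five days. First confirm that your reader measures luminescence and that untreated cells give at least three cycles, since some gliomas barely oscillate. U2OS reporter cells make a good positive control.

Grow cells to near confluence in white 96-well plates, on laminin if they normally form spheres. Synchronize with 100 nM dexamethasone for an hour, wash, and add 200 µL of phenol red-free, low-bicarbonate medium with their usual supplements, 10 mM HEPES and 0.1 to 0.5 mM luciferin. Include 0, 1, 3 and 10 mM LiCl, plus 10 mM NaCl, in six scattered wells each. Lengthening is usually clearest near 10 mM, although 1 mM is therapeutic.

Fill the edge wells with water, seal tightly against evaporation, and read every 30 minutes at 37°C. Check viability afterward, since toxicity distorts rhythms.

Drop the first 24 hours, detrend, and fit periods with FFT-NLLS in the free BioDare2 website. Average wells within each of at least three independent runs, then use ANOVA with run as a block and Dunnett's comparisons, reporting changes in hours with confidence intervals for each patient line. If rhythms are poor, try a PER2 reporter or synchronize with 10 µM forskolin. If they stay shallow, the apparent direction of an effect can depend on how you time the cycles. Repeat the comparison separately using a damped cosine fit, peaks, troughs, and rising and falling baseline crossings, and call it unresolved if they conflict.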